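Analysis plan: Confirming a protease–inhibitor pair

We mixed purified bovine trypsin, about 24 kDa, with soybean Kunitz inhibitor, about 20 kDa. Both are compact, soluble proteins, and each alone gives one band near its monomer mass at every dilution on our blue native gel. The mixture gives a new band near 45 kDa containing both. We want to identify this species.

Adding masses can mislead when a disordered subunit slows a complex or forms its own ladder, or when detergent and lipid shift a membrane protein. Those cases require purified migration standards. Here both partners are folded and soluble, and neither produces a ladder alone.

We will therefore compare masses as usual. Because 24 plus 20 gives 44 kDa, we will assign the band as a probable 1:1 complex. Apparent masses are not consistent across labs, so the analyst should check the single-protein lanes on the same gel.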